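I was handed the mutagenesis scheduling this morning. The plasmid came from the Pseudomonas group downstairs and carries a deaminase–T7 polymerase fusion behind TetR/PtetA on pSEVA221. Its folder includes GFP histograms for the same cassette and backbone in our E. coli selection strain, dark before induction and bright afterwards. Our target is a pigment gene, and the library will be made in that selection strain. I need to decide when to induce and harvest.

Can I time this from inducer addition? I would doubt it in EM42-derived P. putida, where this cassette can run at nearly full output unprompted. Experience differs between labs, so I would check the exact construct with and without inducer before working there. My library stays in E. coli, however, in the very strain where the switch already works. The plasmid's previous owners have no bearing on that. I will grow the cells, add the established dose, count exposure from that moment and harvest a time series alongside the usual uninduced control.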